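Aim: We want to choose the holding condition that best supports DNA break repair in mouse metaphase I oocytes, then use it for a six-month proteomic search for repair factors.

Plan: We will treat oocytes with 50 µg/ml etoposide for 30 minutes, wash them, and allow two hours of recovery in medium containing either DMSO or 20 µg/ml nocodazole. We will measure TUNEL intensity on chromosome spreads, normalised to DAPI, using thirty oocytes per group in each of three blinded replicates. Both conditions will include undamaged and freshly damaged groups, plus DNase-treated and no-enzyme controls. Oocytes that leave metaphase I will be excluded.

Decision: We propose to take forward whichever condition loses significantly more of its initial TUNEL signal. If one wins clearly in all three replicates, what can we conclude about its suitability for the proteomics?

Etoposide traps topoisomerase II on DNA that the enzyme has cut, and many of those cuts can be resealed by the enzyme itself once we wash the drug out. The trapped complexes have free 3′ ends that TUNEL may label. Our signal could therefore fall substantially over two hours without any of the repair factors we hope to identify doing anything. Choosing the larger fall only makes sense if the difference comes from repair, and none of our controls tests that.

We are also treating nocodazole as a way of keeping oocytes still. At 20 µg/ml it should remove the spindle, which may change how chromosomes pack and spread, and so how easily the labelling enzyme reaches the ends. Dividing by DAPI corrects for the amount of DNA, but not for access to it. Microtubules may also help bring repair proteins to chromosomes, so nocodazole could change the very set of proteins we would spend six months cataloguing.

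The exclusions could add a bias. Nocodazole should hold nearly every oocyte, whereas in DMSO the least damaged are the likeliest to escape, leaving the worst cases to be scored. This would be minor if few leave metaphase I within two hours, which our counts will show. We can be more relaxed about background, failed labelling and scorer bias, because the undamaged, no-enzyme and DNase groups and the blinding cover those. Three consistent replicates would make chance unlikely, but would reproduce a chemical artefact just as faithfully.

A clear win would therefore tell us, with good confidence, which condition loses more detectable DNA ends. It would not yet tell us which supports more repair. A DMSO win would fit a helpful role for the spindle, while a nocodazole win would be harder to interpret, but resealing or altered labelling could contribute to either.

We should run the comparison and make the proteomics conditional on one follow-up. In it, we would measure recovery in both conditions by neutral comet assay with protease digestion, which depends much less on chromatin packing, with and without combined inhibition of end joining and polymerase theta. If the winner still clears more breaks and the inhibitors shrink its advantage, we take it forward. If they make no difference, we have not yet shown that it offers more repair to study.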